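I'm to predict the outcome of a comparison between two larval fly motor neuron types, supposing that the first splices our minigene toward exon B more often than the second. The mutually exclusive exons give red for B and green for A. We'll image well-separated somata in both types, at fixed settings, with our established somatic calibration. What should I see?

I'm letting a local measurement speak for a whole cell, which can mislead if groups are sampled in different regions. With these reporters, terminals overstate the dominant exon relative to somata. The reason is unknown, but setting one type's terminals against another's somata could manufacture a difference.

Both of my groups are somata, though, and the calibration belongs to that compartment. A gap between soma and terminal never enters the comparison.

I expect a higher B:A reporter ratio, and so redder somata, in the first type. I'll subtract background, apply the calibration, average within each larva and compare the types as planned.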